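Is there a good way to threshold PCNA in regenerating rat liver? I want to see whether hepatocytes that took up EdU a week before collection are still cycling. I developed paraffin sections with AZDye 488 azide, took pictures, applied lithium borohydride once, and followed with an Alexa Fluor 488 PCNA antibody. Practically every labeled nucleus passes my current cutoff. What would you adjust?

Most people would raise the cutoff or bleach twice, but neither is a dependable fix. Although antibody-bound Alexa Fluor 488 fades readily, the EdU click signal can withstand repeated borohydride and masquerade as PCNA. Set those double positives aside.

Restain PCNA in far-red, preferably on a neighboring section, leaving green to EdU. If PCNA must be green, photograph it on a fresh section, bleach until dark, and click afterward, since borohydride pretreatment leaves the reaction working. The evidence is qualitative and from mouse paraffin tissue, so confirm carryover by repeating your original sequence without the antibody.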